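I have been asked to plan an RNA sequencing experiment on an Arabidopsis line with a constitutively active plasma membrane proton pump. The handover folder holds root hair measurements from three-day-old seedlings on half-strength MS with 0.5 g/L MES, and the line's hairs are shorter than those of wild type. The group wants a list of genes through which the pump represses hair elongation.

Before paying for libraries, I need to know whether the pump represses elongation at all. These plates contain only about 2.5 mM MES, which an overactive pump can overwhelm, and acidic agar shortens even wild-type hairs. I could end up cataloguing the response to low pH.

I will first sow both genotypes on the current medium and on one with 10 mM MES (1.95 g/L anhydrous). Both get adjusted to pH 5.7 with KOH, with potassium equalised because activated lines are sensitive to it. On day three I will measure a few hundred hairs per group and test the genotype-by-buffer interaction, with plates as replicates.

If the deficit vanishes or becomes an advantage in stronger buffer, that implicates the acidified medium, and the sequencing question must change. I would then sequence all four groups, separating expression differences that persist from those that depend on buffering. Even then, I could not say whether acidity acts directly or through nutrient uptake.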